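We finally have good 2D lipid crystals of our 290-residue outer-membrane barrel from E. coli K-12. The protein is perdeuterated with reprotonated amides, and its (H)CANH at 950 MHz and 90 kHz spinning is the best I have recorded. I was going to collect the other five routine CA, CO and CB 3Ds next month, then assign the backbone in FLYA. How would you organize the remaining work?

I would plan for eight spectra in total. In a barrel this size, shared amide positions and similar carbon shifts can leave so many possible connections that the routine six assign only about one residue in four. One extra pair may raise that to one in two, after which returns diminish.

Test the sensitivity of the longer sequences first. If it permits, record (H)COCANH and (H)(CO)CACONH as 4Ds, considering nonuniform sampling. Each connection then depends on a CA and CO observed in a single peak. The other option is to walk between adjacent nitrogens using both 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH.

Add your pair to the FLYA library. Use ten runs, a population of 50, 15,000 iterations and tolerances of 0.07 ppm for protons and 0.4 ppm otherwise. Keep shifts with at least 80% agreement, and confirm each stretch by eye.

These yields are not established across many proteins. Compare runs on different subsets of your lists, and move to manual extension when the gains taper off.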